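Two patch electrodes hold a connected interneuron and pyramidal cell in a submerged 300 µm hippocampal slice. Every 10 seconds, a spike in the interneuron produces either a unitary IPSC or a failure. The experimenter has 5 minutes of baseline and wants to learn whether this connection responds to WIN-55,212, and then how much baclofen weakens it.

The mean response is A = Npq, for N release sites, release probability p and quantal size q. CB1 activation lowers p by a fraction s, giving A = A₀(1 − s). Failures carry part of this signal, so they belong in the average.

If baclofen independently leaves a fraction b, its apparent effect is A/A₀ = b(1 − r), where r is leftover cannabinoid suppression. Independence is doubtful because both receptors regulate presynaptic calcium channels, so r must approach zero.

Lipophilic WIN washes out poorly after a plateau application, while an antagonist leaves receptors occupied. However, classification only requires s to exceed the scatter among equally long baseline averages. Exposure can therefore end early, probably before much drug accumulates.

In practice, deliver 1 µM for 2 minutes at 10-12 ml/min and 32 °C. Expect s near 0.4 in sensitive connections, though it varies widely. Wash without antagonist for approximately 5 minutes, adding baclofen only when A stably matches A₀.

These timings are empirical and thinly supported, so verify recovery in pilot pairs. Because recovery cannot prove that receptors are empty, use baclofen-first controls if interactions matter.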